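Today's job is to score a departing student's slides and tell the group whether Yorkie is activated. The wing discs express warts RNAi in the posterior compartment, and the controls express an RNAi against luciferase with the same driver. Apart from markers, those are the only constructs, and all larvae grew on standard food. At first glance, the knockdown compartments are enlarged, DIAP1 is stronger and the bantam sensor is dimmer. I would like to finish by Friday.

Can I take these two markers at face value? I would hesitate if someone had altered insulin or TOR signaling. Excess TOR can push DIAP1 and bantam down with Yorkie output apparently intact, and TOR inhibition can fill nuclei with unproductive Yorkie. But these flies have only a warts knockdown and an ordinary diet. Warts is the kinase that directly restrains Yorkie, so the usual interpretation applies.

I will mask the slide labels, image everything at identical unsaturated settings, and draw matching anterior and posterior pouch regions. After subtracting background, I will calculate a posterior-to-anterior ratio for each marker in each disc and compare those with the luciferase controls. I will also record the posterior share of disc area.

I must remember that the sensor runs backward, so dimmer means more bantam. If the measurements confirm higher DIAP1 and lower sensor signal, I will tell the group that warts knockdown increased Yorkie activity, consistent with the overgrowth. The slides I have are enough, and Friday is realistic.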